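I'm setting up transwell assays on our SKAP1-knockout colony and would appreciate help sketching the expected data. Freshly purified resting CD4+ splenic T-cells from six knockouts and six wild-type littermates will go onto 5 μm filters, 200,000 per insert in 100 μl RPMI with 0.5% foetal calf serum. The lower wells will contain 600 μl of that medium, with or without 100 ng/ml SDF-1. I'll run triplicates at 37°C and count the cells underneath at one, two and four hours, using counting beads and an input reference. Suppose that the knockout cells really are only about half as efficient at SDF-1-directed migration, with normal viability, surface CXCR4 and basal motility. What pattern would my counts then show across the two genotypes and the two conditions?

Transwell counts are cumulative, so slower cells can partly catch up once the wild type begins to plateau and the gradient fades. That could narrow your gap at four hours, but the one- and two-hour counts should fall on the rising part of the curve and show a twofold defect clearly.

Without SDF-1, expect both genotypes to be equally low, roughly 1–3% of input and creeping up with time. With SDF-1, both will rise well above that, with the knockout gaining about half as many extra cells.

These rough figures illustrate the two-hour pattern:

| Genotype | Medium alone | SDF-1 | Net migration |
|---|---|---|---|
| Wild type | 4,000 (2%) | 44,000 (22%) | 40,000 |
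| Knockout | 4,000 (2%) | 24,000 (12%) | 20,000 |

The raw knockout count will be slightly over half the wild-type count because both include the same background. Average the triplicates for each mouse, giving six values per genotype. You should see a genotype-by-chemokine interaction, with matching baselines and a roughly halved SDF-1 response in the knockouts.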